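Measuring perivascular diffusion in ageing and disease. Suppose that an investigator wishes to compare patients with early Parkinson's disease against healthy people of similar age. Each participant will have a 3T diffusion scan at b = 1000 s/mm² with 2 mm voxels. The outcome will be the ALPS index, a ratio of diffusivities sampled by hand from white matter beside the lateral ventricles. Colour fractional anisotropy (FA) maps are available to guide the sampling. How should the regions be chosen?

Colour alone is an incomplete guide. In these populations, regions chosen from the ordinary map yield an index about 0.1 higher than regions that avoid strongly unequal radial diffusion. Mean FA is nearly the same either way and offers no warning. Left–right fibres too few to alter the hue are a possible, though unproven, explanation.

1. Make a second colour map, blackening every voxel whose middle eigenvalue exceeds 1.8 times its smallest.
2. Without knowing the diagnosis, position 2 × 2 voxel regions in blue projection and green association fibres bilaterally, at the level of the ventricle body. Do so on both maps, keeping clear of black voxels on the second.
3. For each placement, divide (Dxx,proj + Dxx,assoc) by (Dyy,proj + Dzz,assoc), taking x as left–right.
4. Count the blackened voxels within each group's ordinary regions.

When hardly any are found, retain ordinary placement. Otherwise give both indices, since a group difference can weaken after masking, and examine a few scans with a multi-fibre model, preferably at higher b. Favour the masked index only when left–right fibres cluster in the blackened voxels. Failing that, report it as a sensitivity analysis.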